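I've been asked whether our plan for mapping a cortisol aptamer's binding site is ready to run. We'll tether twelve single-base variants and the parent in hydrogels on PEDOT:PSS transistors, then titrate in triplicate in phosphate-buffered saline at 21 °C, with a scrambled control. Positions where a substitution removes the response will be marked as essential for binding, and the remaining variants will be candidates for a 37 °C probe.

The controls look fine, but we'd be making claims about one event while observing another that only sometimes follows it. That inflates the list of inactive things. I'm reminded of adhesive bacterial proteins that score negative in settling tests: they do hold packed cells together, but the test also needs free cells to collide and sink.

With uncharged cortisol, what we observe is probably the DNA layer shrinking or swelling. I suspect that a substitution could leave a strand already in its binding shape at 21 °C. It would go quiet, we'd wrongly call that base essential, and we might lose a good probe as well.

So the plan isn't ready. Temperature can wipe out or reverse this signal with binding intact, and I can't predict where for any variant. I'll add 18, 25, 30, 35 and 37 °C, and count reproducible dose responses in both directions. Silent variants will go to titration calorimetry at several temperatures before we say anything about their binding. For the probe, I'll choose among those that respond at 37 °C, and measure the sign and calibration at that temperature in the working medium.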